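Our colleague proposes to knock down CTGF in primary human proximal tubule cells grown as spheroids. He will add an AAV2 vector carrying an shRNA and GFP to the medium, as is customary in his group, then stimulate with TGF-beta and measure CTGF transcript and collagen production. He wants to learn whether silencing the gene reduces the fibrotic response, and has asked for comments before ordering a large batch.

Most people would run the AAV2 experiment and, if the spheroids looked dim, break them up or inject them. That can consume weeks without helping. In human stem-cell-derived kidney organoids, AAV2 in the medium labels weakly and AAV9 barely at all, while the same dose of AAV6 labels broadly by 72 hours. Even in monolayers grown from those organoids, AAV2 reaches only about a tenth of the cells and AAV6 nearly all. Better access alone does not close that gap.

With a tenth of cells transduced, even perfect silencing would barely move a bulk measurement. Primary tubule cells will not necessarily favour AAV6, however, so I recommend this pilot.

1. Obtain small lots of AAV2 and AAV6 carrying the same GFP cassette, so that promoter differences cannot confuse the comparison.

2. Give each to a few wells of spheroids at the same dose, and leave other wells untransduced. A reasonable starting point, borrowed from the organoid cultures, is 100,000 vector genomes per cell. Include monolayers to see how each vector performs on exposed cells.

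3. At 72 hours and about a week, count GFP-positive tubule cells against the untransduced background, and check viability and morphology.

4. Section some spheroids and co-stain for a proximal tubule marker. Overall fluorescence does not show that the interior cells are labelled.

5. Switch to AAV6 if it clearly labels more target cells without harming them. Work on delivery only if the better vector labels monolayers well but misses the spheroid interior.

6. With the chosen serotype, measure CTGF knockdown directly against a non-targeting shRNA before interpreting collagen. Broad reporter expression does not guarantee that the cargo has done its job.

He should postpone the large order, run this comparison, and buy the serotype that labels his tubule cells best while keeping them healthy.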